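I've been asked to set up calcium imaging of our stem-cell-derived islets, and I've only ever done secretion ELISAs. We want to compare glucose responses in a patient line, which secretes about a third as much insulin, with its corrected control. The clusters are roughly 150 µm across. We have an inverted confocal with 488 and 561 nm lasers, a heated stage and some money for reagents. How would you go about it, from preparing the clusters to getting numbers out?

I'd load intact clusters with Cal-520 AM, which suits your 488 nm laser.

- Attach clusters overnight to thinly Matrigel-coated glass-bottom dishes.
- Load with 5 µM dye and 0.02% Pluronic for 60 minutes at 37°C in your secretion buffer with 2.8 mM glucose. Wash and rest for 30 minutes.
- Image at 20x and 37°C every two seconds, with low power and a widened pinhole. Focus 15 to 25 µm in, since mainly the outer cells load.
- Record 10 minutes in 2.8 mM glucose, 25 in 16.7 mM, 15 back in low glucose, then two in 30 mM KCl. Gentle pipetting works without perfusion, but check with a mock exchange.
- In Fiji, correct drift, outline cells, subtract background and calculate ΔF/F0 against low glucose. Compare response delay, area under the curve and the fraction of KCl-responsive cells responding to glucose.

Practise on the corrected line, then aim for five to ten clusters per line from each of at least three paired differentiations, treating differentiations as your replicates. If loading is poor, dissociate and replate, accepting the loss of coordinated activity.

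A weak glucose response with normal KCl suggests a metabolic or KATP channel defect. Normal calcium points towards insulin content or exocytosis, so save matched clusters for a content ELISA.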